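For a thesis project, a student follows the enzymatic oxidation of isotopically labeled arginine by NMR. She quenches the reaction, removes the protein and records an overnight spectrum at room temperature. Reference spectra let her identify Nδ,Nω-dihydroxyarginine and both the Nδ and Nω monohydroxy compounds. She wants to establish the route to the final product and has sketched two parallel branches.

**How do monohydroxy signals get into such a spectrum?**

The enzyme can make these compounds from arginine, but dihydroxyarginine can also shed a hydroxyl unaided, even during acquisition. An apparent intermediate may thus come from the final product, so seeing both isomers does not establish two branches.

**What should she do before keeping her sketch?**

She should record a quick spectrum of a freshly quenched, protein-free sample containing an internal standard. She should then leave that tube at room temperature and repeat the measurement with identical quantitative settings hours, a day and a week later. Any isomer that grows while dihydroxyarginine shrinks has a nonenzymatic source. An arginine blank cannot substitute, since it lacks the labile product.

**If the Nω isomer grows, can she rule out its branch?**

She cannot yet, because slow decay may not explain the amount present initially, and evidence for this route is thin. She should test each isomer as substrate and check whether the Nω isomer trails dihydroxyarginine early in the reaction.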